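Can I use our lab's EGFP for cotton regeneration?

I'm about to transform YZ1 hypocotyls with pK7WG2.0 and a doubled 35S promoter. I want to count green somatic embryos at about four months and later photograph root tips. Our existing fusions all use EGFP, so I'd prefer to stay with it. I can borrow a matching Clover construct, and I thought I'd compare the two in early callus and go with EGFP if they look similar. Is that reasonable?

A tie in callus won't tell you how the embryos will look. In exactly your system, G3GFP, sfGFP and Clover are all strong in callus, but by the four-month embryo stage G3GFP has gone pale and the other two have not. Tobacco infiltration misses the difference too. The promoter clearly can work in embryos, since it drives the bright reporters as well. Nobody yet knows whether the variant or silencing in certain lines is responsible.

The easy route is to use that Clover construct, which stays visible in regenerated plants and their offspring. If EGFP matters to you, test it through differentiation:

1. Generate roughly ten independent fluorescent EGFP lines and ten Clover lines, with identical vector and promoter. Pieces of one transformation event count as one line. Grow empty-vector material too.

2. Photograph each line as callus, with no saturated pixels, and save the settings.

3. Photograph the same lines as four-month embryos using those settings, matching the embryos by stage.

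4. Subtract the empty-vector value for the corresponding tissue from every measurement.

5. For each EGFP line, calculate R = corrected EGFP brightness / average corrected Clover brightness, once for callus and once for embryos.

If R goes down in almost every line, switch to Clover. If some lines fade while others hold up, just keep the bright ones. If the EGFP embryos stay bright, keep EGFP and verify it in your root tips. If EGFP and Clover both fade everywhere, troubleshoot expression and your imaging before blaming a protein.

Whichever you use, regenerate several independent lines, and favor young tissue for any leaf pictures, since even Clover dims in older, chlorophyll-rich tissue. If you need usable embryo counts from this first round, collect them with Clover and run the EGFP lines alongside.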